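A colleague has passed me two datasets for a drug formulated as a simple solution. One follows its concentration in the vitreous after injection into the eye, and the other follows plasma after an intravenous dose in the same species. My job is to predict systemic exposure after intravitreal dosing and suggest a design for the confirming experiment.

My first impulse is to join the two fits end to end. Yet neither measures the journey between vitreous and bloodstream. If that takes nearly as long as vitreal elimination, even a quickly cleared small molecule might crest at 10–24 hours when I had predicted two.

So I need a delayed version alongside the direct one. I'll let the vitreous empty at its measured rate k1 into a transit compartment, which releases drug to plasma at rate k2. For planning, I'll sweep k2 from a third of k1 to triple it. With fast systemic elimination at rate k5, the peak should lie near ln(k2/k1)/(k2 − k1) + 1/k5, or 1/k1 + 1/k5 for equal rates.

Will this drug actually be late? The evidence is thin and points both ways, so the experiment has to tell me. I want frequent samples from the first hour through three vitreal half-lives, thinning out to six. I'll fit k2 to them, leaving the independently measured rates untouched, and keep the compartment if it explains the curve's shape better.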